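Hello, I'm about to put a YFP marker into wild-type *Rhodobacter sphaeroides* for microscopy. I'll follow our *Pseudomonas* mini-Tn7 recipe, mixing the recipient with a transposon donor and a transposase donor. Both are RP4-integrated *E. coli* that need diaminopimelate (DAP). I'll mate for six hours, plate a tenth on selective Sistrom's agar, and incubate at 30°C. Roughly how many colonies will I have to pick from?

Quite a lot here rests on a recipe keeping its yield when the organism changes. A recipe can contain everything theoretically required and still perform very differently in a new host, so its old success is a poor forecast. With your recipient, the honest forecast is possibly no colonies. Triparental Tn7 mating can fail outright in wild-type *R. sphaeroides*, and you might waste a month recloning an innocent YFP cassette.

The evidence is limited, but adding a conjugal helper strain recovers integrants, despite duplicating functions that your donors have. The reason is unknown. Get a DAP-requiring strain with pEVS104, wash all four cultures, and bring them to OD600 3. Combine 400 µL helper, 400 µL transposon donor, 200 µL transposase donor and 1 mL recipient. Set up several spots on DAP agar, leave some overnight, and plate all of each without DAP. Still plan for only a few colonies. If you need more, preload the recipient with a pBBR1 plasmid expressing tnsABCD, which raises recovery substantially, and cure it once the insertion is confirmed.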